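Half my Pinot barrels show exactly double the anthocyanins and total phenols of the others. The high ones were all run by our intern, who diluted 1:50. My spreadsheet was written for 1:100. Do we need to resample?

No, you don't need to resample. A 1:50 dilution gives twice the absorbance of a 1:100 dilution, and your spreadsheet still multiplied by 100, so the intern's results came out doubled. Change the factor to 50 for those rows and they should fall in with the other barrels.

Recalculate from the raw absorbances if you have them. Simply halving works for results that are directly proportional to the diluted reading, but some formulas subtract another term. In the Somers method, for example, total phenols are the dilution-corrected A280 minus 4, and anthocyanins include a correction from a separate bisulfite reading, so halving the final figures would leave them slightly off. Leave hue and color density alone if they were measured separately.

While you're there, check that the intern's readings were within your instrument's linear range, usually up to about 1.0 to 1.5, or within the standard curve if you use one. The 280 nm reading is the likeliest to run high, but Pinot at 1:50 is normally fine, and such a clean doubling suggests it was. If any were over, rerun just those at 1:100 from retained wine, pulling fresh samples only if it has been sitting warm or exposed to air. For extra reassurance, run one wine at both dilutions and look for agreement within about 5% after correction.

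To stop it happening again, give the spreadsheet a dilution column that must be filled in for every sample, and have the formulas refer to it. Keep the original values with a dated note explaining the correction, and send the new figures to anyone who may be using the old ones for blending decisions.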